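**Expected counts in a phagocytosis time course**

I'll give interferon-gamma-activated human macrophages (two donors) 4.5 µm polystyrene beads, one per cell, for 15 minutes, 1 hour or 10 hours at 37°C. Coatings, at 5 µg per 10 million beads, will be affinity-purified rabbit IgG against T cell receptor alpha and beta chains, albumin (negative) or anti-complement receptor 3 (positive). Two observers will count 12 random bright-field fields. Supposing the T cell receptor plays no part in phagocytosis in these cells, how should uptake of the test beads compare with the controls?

A bead coated with intact IgG is an opsonised particle. Its clustered Fc regions engage macrophage Fc-gamma receptors whatever the antibody recognises. Rabbit IgG binds the human receptors well, and interferon-gamma raises expression of the high-affinity receptor, Fc-gamma RI. The coating offered here is roughly two million molecules per bead, enough for dense coverage and ample to trigger engulfment. Affinity purification leaves the Fc intact, and the albumin beads have none.

The test beads should therefore be taken up substantially more than the albumin beads, and could approach the anti-complement receptor 3 beads, even with no role for the T cell receptor. The gap should be clearest at 15 minutes to 1 hour. By 10 hours it may narrow, as nonspecific uptake accumulates and free beads run out.

An excess over albumin would thus say nothing about T cell receptor involvement. Add beads coated with the same amount of non-immune rabbit IgG, or compare specific and non-immune F(ab')2 fragments. Under your supposition, the test beads should match those controls.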